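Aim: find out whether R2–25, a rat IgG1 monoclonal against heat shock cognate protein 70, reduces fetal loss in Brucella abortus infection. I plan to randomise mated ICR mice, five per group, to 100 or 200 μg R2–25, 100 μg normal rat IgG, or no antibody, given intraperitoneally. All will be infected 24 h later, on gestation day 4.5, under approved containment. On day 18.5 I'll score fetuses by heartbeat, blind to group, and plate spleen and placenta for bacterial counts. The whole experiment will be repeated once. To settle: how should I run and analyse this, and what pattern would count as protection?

Your final number starts with the embryos present on day 3.5, when the antibody goes in. Each can fail to implant, implant and be resorbed, die later, or survive. Heartbeat scoring captures the survivors, so count resorption sites and dead fetuses too, staining apparently empty uteri for implantation sites. This separates complete litter loss from mating that never produced a pregnancy.

Could the antibody itself remove embryos along the way? Hsc70 is widespread, but mostly intracellular and inaccessible to IgG. Any harm through the surface pool should lower live counts, making protection harder to see. To fake a better survival percentage, it would have to remove vulnerable embryos before they left a countable site. That seems unlikely, and would show as fewer implantations without more live fetuses. Uninfected antibody-treated dams would mainly help explain a negative result.

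The antibody's own route looks reasonable. Intraperitoneal IgG reaches the circulation within hours and persists for days, covering early trophoblast infection. Your 200 μg group lacks a dose-matched control, but an extra 100 μg is small beside the mouse's milligram or so of circulating IgG. Bacterial counts have one gap, since resorbed placentas cannot be sampled comparably, so record which tissues you plate.

The design can answer your question. Run it as planned, mating spare females to allow for non-pregnancy. Analyse live fetuses out of total implantations with the dam as the unit, using a beta-binomial model with experiment as a block, and report live fetuses per dam alongside. Make 100 μg R2–25 versus normal IgG the primary comparison, and average log placental counts within each dam. Protection means higher survival and more live fetuses in both runs, with similar implantation numbers, substantial loss in both controls, and ideally an equal or greater effect at 200 μg. Lower placental counts with unchanged spleen counts would support a local action, but are not required for protection.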